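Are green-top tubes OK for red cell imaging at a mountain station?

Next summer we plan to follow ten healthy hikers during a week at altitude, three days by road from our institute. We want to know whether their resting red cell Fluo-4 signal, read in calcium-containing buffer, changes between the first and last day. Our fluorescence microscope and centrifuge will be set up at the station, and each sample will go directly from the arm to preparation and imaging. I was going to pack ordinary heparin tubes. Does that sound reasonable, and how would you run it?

That's reasonable, and the deciding detail is that your microscope will be at the station.

If the blood were making that three-day drive, I'd answer differently. Over such a delay, unchilled heparin or EDTA blood from healthy people gives a resting signal above its fresh value. The starting choice then is citrate-phosphate-dextrose-adenine, 4°C and a 72-hour limit. Not every lab sees the same thing, so you would verify it by imaging stored and newly drawn blood from the same donors together.

Your samples won't be stored at all, and straight after collection the anticoagulants give much the same reading. Here's how I'd run it.

1. Sample each hiker at the same time of day on both occasions, after a similar rest. Call people in only when you're ready for them.
2. Draw a full heparin tube and mix it with a few slow inversions.
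3. Pellet the cells, discard the plasma and white cell layer, and wash in your imaging buffer. Use one buffer batch for the week.
4. Stain with Fluo-4 using your normal protocol and matched dye aliquots, shielded from light. Use a heating block, as the station's temperature may swing.
5. Rinse, then let the cells equilibrate for a set period.
6. Warm up the light source and image a stable fluorescent reference at every session. Otherwise, instrument drift could pass for a change over the week.
7. Capture several fields at constant exposure, along with an unstained sample for background.
8. Calculate one background-corrected median per hiker per day. Analyze the ten paired differences and give a confidence interval.

Describe any difference as a change in fluorescence during the stay, since this design can't separate altitude from the hiking itself. Pack the heparin tubes and measure on the spot.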